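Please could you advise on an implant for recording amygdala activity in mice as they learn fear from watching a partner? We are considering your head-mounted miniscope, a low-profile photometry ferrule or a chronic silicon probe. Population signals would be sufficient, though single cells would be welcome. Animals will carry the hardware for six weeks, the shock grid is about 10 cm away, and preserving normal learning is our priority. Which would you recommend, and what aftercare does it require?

I'd use the low-profile photometry ferrule. It gives you the population signal you need, weighs well under a gram with cement, and is the least likely to alter social behavior. Optical recording also avoids electrical artifacts from the nearby grid.

Inject about 300 nL of an AAV expressing GCaMP into the basolateral amygdala, starting from 1.4 mm posterior, 3.3 mm lateral and 4.8 mm ventral to bregma. In the same surgery, place a 200 µm fiber 0.1 to 0.2 mm above the injection and secure it with adhesive dental cement. Allow three to four weeks for expression, then record with 470 nm excitation and a 405 or 415 nm reference, at roughly 20 to 50 µW.

Choose the miniscope only if following individual cells across days becomes essential, since it adds 2 to 3 g and its lens displaces more tissue. The silicon probe is best for spike timing, but needs careful shielding and may lose units over six weeks.

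For aftercare, follow your approved protocol, typically local anesthetic at surgery and meloxicam at 5 mg/kg daily for two to three days. Provide warmth until the mice are walking, fluids and softened food on the floor. Check weight and wounds daily for a week, then twice weekly. Call the vet for discharge, a loose cap, persistent hunching or weight loss approaching 15%. Keep ferrules capped, remove snag hazards, and return mice to familiar cagemates once recovered. Keep them together before and between sessions too, because in C57BL/6J observers, isolation starting just a day before watching may weaken later fear learning. The ferrule makes this easier, as it usually tolerates group housing well.

Habituate them to the patch cord for ten minutes on three days, and include a few unimplanted observers, housed the same way, to confirm normal learning. Check for signal before committing each animal to testing, giving weak ones another week, and verify fiber placement afterward. Black cement and an opaque sleeve are worth using, as they keep stray light from becoming a cue.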